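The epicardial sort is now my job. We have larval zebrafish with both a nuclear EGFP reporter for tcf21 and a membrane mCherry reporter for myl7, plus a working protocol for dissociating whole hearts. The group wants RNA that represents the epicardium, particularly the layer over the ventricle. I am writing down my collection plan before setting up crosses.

Ordinarily I would keep green cells and reject anything red as contamination. But some ventricular epicardial cells can be dimly red themselves, so I would lose wanted cells and probably overweight the outflow tract. Shared epicardial markers would still look fine.

I will therefore start with sensitive confocal sections of intact, age-matched hearts, counting green-only and double-positive cells region by region. The effect is documented only for one reporter pair at 96 hours, and its size is uncertain, so I need to see it in our fish.

After setting gates on nonfluorescent and single-color controls, I will inspect red across all live green singlets. If the images show that the double positives are epicardial, they stay in. Red cells without green will be my cardiomyocytes.

Then I will check that the sorter and microscope give similar double-positive fractions, and that my sample is high in postnb, wt1a and aldh1a2 and low in sarcomeric transcripts relative to muscle. If the group wants only ventricle, I must also remove the outflow tracts before digestion.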